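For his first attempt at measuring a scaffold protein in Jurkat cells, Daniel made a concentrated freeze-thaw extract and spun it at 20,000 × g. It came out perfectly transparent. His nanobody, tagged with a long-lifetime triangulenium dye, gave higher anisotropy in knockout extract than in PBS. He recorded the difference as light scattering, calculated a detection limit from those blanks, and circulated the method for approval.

That limit is premature. Transparent extract still holds DNA and RNA, which can slow the probe and imitate binding, so they should be ruled out before scattering is blamed. Daniel should digest both with a Benzonase-type nuclease in EDTA-free buffer with 5 mM MgCl2, trying 90 minutes at 37 °C before the spin. Comparing knockout extract incubated with and without enzyme will show how much background is removable. Once further digestion changes nothing, and a blot confirms that the target survives, he can recalculate the limit from digested blanks and standards.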